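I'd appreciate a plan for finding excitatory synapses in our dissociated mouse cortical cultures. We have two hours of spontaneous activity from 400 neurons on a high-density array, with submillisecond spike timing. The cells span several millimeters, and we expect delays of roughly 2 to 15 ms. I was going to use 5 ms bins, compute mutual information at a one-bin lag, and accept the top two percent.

Your top two percent may contain many unconnected pairs in which one cell's firing predicts the other's silence. Removing these can help more than correcting for background coordination, but your longer delays could make real synapses look negative too.

First, cross-correlate each pair's mean-subtracted trains in 1 ms bins over lags of 1–20 ms. At the peak lag, compute mutual information and multiply it by the correlation's sign. Report the negative share of the largest unsigned scores, then rank only positive pairs. Lag scanning with signed scores is untested, so validate it in simulations with your rates and delays.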